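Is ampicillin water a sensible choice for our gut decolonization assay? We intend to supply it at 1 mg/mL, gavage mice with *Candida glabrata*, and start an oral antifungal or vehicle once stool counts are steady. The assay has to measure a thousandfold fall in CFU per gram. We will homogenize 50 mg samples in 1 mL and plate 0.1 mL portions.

Yes, keep it. Routine antibiotics are a mistake when the question depends on intact gut bacteria and sparse carriage would do. For that work you would check plain water in a local pilot, since untreated mice can hold around 10³ CFU/g in the cecum for three weeks, although some labs see them clear it.

What settles your case is the thousandfold fall. One colony on your undiluted plate corresponds to 1 ÷ (0.1 × 0.05) = 200 CFU/g. Starting near 10³, you could follow only a fivefold decline before reaching that limit, so a modest drug and an excellent one would both leave empty plates.

You need a baseline of at least 2 × 10⁵ CFU/g, and preferably ten times that or more, so that the survivors are countable. Ampicillin raises carriage, and here that matters more than preserving the microbiota.

Read your available range from the usual pretreatment counts, and include undiluted homogenate after dosing. Give both arms the same ampicillin water throughout and run the assay as planned.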